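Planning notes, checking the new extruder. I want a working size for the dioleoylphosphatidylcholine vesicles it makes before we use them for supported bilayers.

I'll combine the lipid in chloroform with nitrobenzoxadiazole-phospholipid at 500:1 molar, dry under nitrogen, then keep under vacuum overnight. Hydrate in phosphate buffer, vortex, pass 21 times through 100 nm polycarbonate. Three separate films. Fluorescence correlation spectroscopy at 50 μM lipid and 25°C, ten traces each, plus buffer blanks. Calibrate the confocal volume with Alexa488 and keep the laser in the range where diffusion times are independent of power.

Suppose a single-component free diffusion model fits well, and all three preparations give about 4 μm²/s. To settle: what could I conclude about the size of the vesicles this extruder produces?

The Stokes-Einstein relation, R = kT/(6πηD), converts the diffusion coefficient into a size. At 25°C, with a viscosity near 0.89 mPa·s, 4 μm²/s gives a hydrodynamic radius of about 61 nm. The question is whether anything distorts that figure enough to spoil it as a working size.

Nitrobenzoxadiazole bleaches readily, and a vesicle takes several milliseconds to cross the focus. Bleaching in transit would shorten the apparent diffusion time and make the vesicles seem small. However, that effect grows with illumination, so working where diffusion times are independent of power addresses it directly.

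Larger vesicles also carry more dye. Brightness scales with membrane area, and each vesicle contributes to the correlation as its brightness squared, so the average favours the large end of the distribution. A good single-component fit does not exclude a moderate spread of sizes. For a spread of roughly 20%, plausible after 21 passes, the measured diameter would exceed the number average by roughly 15 to 20%. That matters for counting vesicles but hardly affects their suitability for supported bilayers. A substantial population of much larger particles would produce bright spikes, slow tails and inconsistent traces.

Finally, the vesicles are not quite points relative to a focal waist of roughly 200 to 250 nm. Their finite extent lengthens the apparent transit, but only by roughly 10%, which leaves them in the same size class.

The extruder can therefore be said to reproducibly make vesicles with an apparent hydrodynamic diameter of about 120 nm under these conditions. This is an ordinary result for 100 nm pores, since fluid vesicles deform as they pass, and it is a suitable size for forming supported bilayers. It should be recorded as a brightness-weighted average, with the number average probably somewhat smaller and the distribution width and lamellarity unmeasured.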